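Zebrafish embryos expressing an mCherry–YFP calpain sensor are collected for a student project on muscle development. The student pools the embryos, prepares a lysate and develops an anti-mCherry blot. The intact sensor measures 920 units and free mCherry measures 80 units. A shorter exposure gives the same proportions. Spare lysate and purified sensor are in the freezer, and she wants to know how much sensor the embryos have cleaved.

A band's intensity reflects both how many molecules were loaded and how well that species transfers, stays bound and is recognized. A fragment and its parent can differ at each stage.

Question 1. Has she shown that 8% was cleaved?

She has shown only that the product gives 8% of the signal. Free mCherry can be so under-represented that such a band is compatible with cleavage of half the sensor or more. Changing the exposure preserves that bias.

Question 2. How can she find out whether this affects her embryos?

She should probe the spare lysate with anti-GFP and calculate fragment/(fragment + intact) for YFP. A much larger fraction suggests missed mCherry. She should also measure FRET loss, scaled between intact and completely digested sensor, because that involves no transfer.

Question 3. How would she correct the number?

She should blot equal amounts of completely digested and intact sensor beside her lysate, take k as the digested signal divided by the intact signal, and calculate 80/(80 + 920k). A hypothetical k of 0.1 gives 47%, whereas 1 leaves 8%. The effect is documented too narrowly for her to borrow anyone else's k.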